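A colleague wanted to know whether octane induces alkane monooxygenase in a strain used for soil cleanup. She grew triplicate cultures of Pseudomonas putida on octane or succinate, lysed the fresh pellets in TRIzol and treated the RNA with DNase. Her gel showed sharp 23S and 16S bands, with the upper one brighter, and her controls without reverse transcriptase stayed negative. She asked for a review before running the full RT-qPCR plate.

The extraction is suitable, and she should run the plate.

With an alkane degrader, it is worth asking what kind of envelope had to be opened. Rhodococcus and Gordonia have a waxy coat of mycolic acids, and beating them with steel beads usually gives damaged RNA or none. For those genera, I would recommend an hour at 37 °C in 40 mg/mL lysozyme without detergent, followed by a silica column. TRIzol tends to fail with them even after that digestion.

Her organism, however, is Pseudomonas putida. It is Gram-negative, has a thin peptidoglycan layer and makes no mycolic acids, whichever carbon source it receives. TRIzol opens such cells readily and inactivates their RNases, which agrees with her gel. An hour of warm digestion would only give the transcripts time to change.

She should reverse transcribe equal amounts of the RNA she has, keep the negative controls on the plate, and compare octane with succinate after normalizing to reference genes that are stable on both substrates.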